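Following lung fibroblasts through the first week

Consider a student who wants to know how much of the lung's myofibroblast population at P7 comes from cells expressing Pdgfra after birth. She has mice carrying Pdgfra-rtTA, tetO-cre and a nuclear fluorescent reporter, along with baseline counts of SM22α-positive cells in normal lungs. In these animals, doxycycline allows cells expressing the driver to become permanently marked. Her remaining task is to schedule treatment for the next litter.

Inject each pup intraperitoneally with doxycycline at 100 mg/kg body weight on P0, then feed the dam 625 mg/kg doxycycline chow until P7. A 10 mg/mL solution is given at 10 µL per gram. Chow alone reportedly marks far fewer cells, presumably because little drug reaches suckling young, and unmarked descendants are easily mistaken for cells of another origin. Because the evidence comes from one laboratory and lacks figures, confirm coverage in the first litter by scoring the proportion of PDGFRα-positive cells with fluorescent nuclei.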